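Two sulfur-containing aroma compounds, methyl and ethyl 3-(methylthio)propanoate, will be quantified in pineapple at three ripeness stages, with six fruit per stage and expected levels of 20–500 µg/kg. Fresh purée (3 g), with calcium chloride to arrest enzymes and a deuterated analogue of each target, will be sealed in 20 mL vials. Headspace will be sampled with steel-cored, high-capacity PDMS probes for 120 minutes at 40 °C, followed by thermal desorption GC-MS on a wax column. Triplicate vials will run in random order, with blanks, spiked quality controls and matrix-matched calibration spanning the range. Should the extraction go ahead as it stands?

Both targets are thioethers, so two hours of warmth under air, followed by heating on a steel-cored probe, raises the possibility of oxidation or loss on metal. Those problems are most severe for thiols, which bind metals and readily form disulfides, though results differ between labs on whether steel-cored probes cause such losses. These esters have no free thiol and should be reasonably stable at 40 °C. Any modest conversion to sulfoxide, in the vial or during desorption, would affect each deuterated analogue almost identically and leave the measured ratio intact.

Continued metabolism in the purée would be harder to correct, because an internal standard cannot account for newly formed analyte. Disrupted pineapple can both make and hydrolyze esters, at rates that may vary with ripeness. Calcium chloride is included to stop this, however, and uncatalyzed or acid-driven hydrolysis and transesterification are slow at fruit pH over two hours. Chemical interconversion of the methyl and ethyl esters should be negligible.

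Ripening also changes sugar content and greatly increases other volatile esters, which could bias uptake between stages. Competition is a real concern on porous adsorbents with limited sites, but PDMS absorbs compounds into its bulk, and a high-capacity phase is unlikely to suffer displacement here. Differences in partitioning or incomplete equilibration are shared by the matched analogues, which mix readily into a fluid purée. Matrix-matched calibration and spiked controls already test the remaining quantitative behavior.

As for sensitivity, each vial contains 60 to 1,500 ng of a target. Recovery of only a few percent would deliver around a nanogram or more at the bottom of the range, ordinarily ample for GC-MS, and a wax column suits these moderately polar esters. Blanks will reveal probe carryover, while random order keeps drift from masquerading as ripening across the six fruit per stage.

None of these mechanisms is likely to distort the comparison, and there is good reason to trust the controls already included. The extraction should go ahead as written, at 40 °C for 120 minutes, with no additional steps.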